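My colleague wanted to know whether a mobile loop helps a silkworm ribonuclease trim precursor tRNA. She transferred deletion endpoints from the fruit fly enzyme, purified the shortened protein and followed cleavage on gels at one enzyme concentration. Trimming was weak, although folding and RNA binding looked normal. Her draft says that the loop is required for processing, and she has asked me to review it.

Weak product bands arise from the combined loss of everything between a deletion's endpoints. Annotated loops can include ordered hinges, so removing a single residue that aligns the RNA can look like removing an essential loop. Folding and binding may survive either loss. Her controls therefore leave both explanations open.

I recommended mapping both cuts onto an RNA-bound structure of a homolog and marking nearby substrate contacts. She should then make three kinds of construct together. The first deletes only the disordered interior and retains every marked residue. The second is her existing deletion with just the suspect boundary residue restored. The third changes that residue to alanine in the full-length enzyme.

She should compare these with both existing proteins over a thousandfold concentration range, recording how much enzyme gives equal trimming. If the first two are active and the third is impaired, the defect belongs to the hinge, and the body is dispensable for this substrate. If the first is folded yet impaired, the body probably contributes. Until then, her draft can claim only that this particular deletion impairs trimming.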